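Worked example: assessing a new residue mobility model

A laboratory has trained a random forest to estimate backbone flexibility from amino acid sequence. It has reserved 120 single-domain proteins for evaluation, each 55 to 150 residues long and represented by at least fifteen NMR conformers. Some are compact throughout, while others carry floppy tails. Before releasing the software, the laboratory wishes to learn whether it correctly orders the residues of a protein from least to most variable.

A direct correlation with RMSD flatters the forest. Helices and strands are usually better defined than loops, so recognizing them is enough to score above zero, and adjusting for disorder leaves that shortcut open. The evaluation must turn on whether the forest outperforms the shortcut itself.

1. Prepare the measurements. Superpose the conformers on residues 1–10, then 2–11, and so on. Give each residue the mean of its RMSDs from these fits, which excludes rigid-body movement.

2. Construct the comparator. Label PSIPRED's predicted helices 1, strands 2 and coils 3. Avoid observed assignments, which contain knowledge unavailable to the forest. Only the order matters, and all six orders may be tried on training proteins.

3. Score each protein separately. Rank the values, sharing the average rank among ties, and take the Pearson correlation of predicted and measured ranks. This is Spearman's ρ. Do this for the forest, the comparator, a disorder predictor and DynaMine, using 1 − S² for the last.

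4. Make the decision. Form d = ρ(forest) − ρ(comparator) for all proteins. Present each method's median ρ, the median d and a Wilcoxon signed-rank test on d. The forest passes only if it is significantly ahead. This is a demanding standard, which familiar disorder and B-factor predictors can miss. Any supplementary partial correlation must also control for secondary structure.

5. Establish what is attainable. Start CABSflex from one conformer per protein and score it likewise. Knowing the structure typically yields only around 0.7. Tabulate the fractions of proteins reaching 0.6, which is very good, and 0.7, which is excellent.

6. Examine individual cases. Strongly negative scores call for a search for disulfides or cofactors. Methods that succeed on different proteins may be worth combining under cross-validation.

These guide values are provisional, particularly for longer or largely disordered chains, and step 5 provides a local check. Because conformer spread also reflects a shortage of restraints, passing establishes neither the size nor the speed of real motions.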